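When you search uncharacterized proteins in large databases for viral RNA-dependent RNA polymerases (RdRps) at a permissive cutoff, profiles built from HH-suite's alignments of Pfam families PF05919 and PF00680 return mostly proteins that resemble reverse transcriptases (RTs) more than RdRps. Both families are named as viral RdRps, so labelling hits by profile name can inflate a list of viral candidates about tenfold.

Both alignments contain RT-like sequences alongside a distinct RdRp group, and this mixture is the likely cause. However, RTs are also abundant, distant relatives of RdRps, and might pass a permissive cutoff even with an RT-free profile. Comparing each hit against both RdRp and RT helps either way.

If you use these two alignments, build a tree from each. Identify its RdRp group using named RdRps, and its RT group using known members such as maturases and group II intron proteins. Build a profile from each group, score every hit against both, and keep only hits that score higher against RdRp. This method has been used in practice, though without a comparison against stricter cutoffs or a count of the real RdRps it loses. Treat survivors as candidates, and exclude any with a strong BLAST match to RT or an RT-like core in PalmScan.

With other profiles or cutoffs, first run your search on independently verified controls from outside the source alignments: RdRps, unrelated proteins and diverse RTs, including retrotransposon RTs. If only RdRps pass, skip the splitting, but still screen candidates for RTs your controls missed. If RTs also pass, raise the cutoff when scores separate cleanly. Otherwise, use competing RdRp and RT profiles, confirming that known RdRps survive. If RdRps fail or unrelated proteins pass, fix the search and repeat. This detects the problem without identifying its cause.

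The excess of RT-like hits is established for these two profiles, built from HH-suite's Pfam 35.0 alignments, at a HMMER domain score cutoff of 25. It may or may not extend to very strong matches, other releases or Pfam's own distributed profiles, whose curated seed alignments can differ.

The ordinary best hit is enough when a protein has an intact RdRp core and a close, full-length match to a verified viral RdRp, or when you are locating the polymerase in a confirmed mitovirus genome, which encodes no RT. Otherwise, compare each candidate against RTs before calling it a viral RdRp.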